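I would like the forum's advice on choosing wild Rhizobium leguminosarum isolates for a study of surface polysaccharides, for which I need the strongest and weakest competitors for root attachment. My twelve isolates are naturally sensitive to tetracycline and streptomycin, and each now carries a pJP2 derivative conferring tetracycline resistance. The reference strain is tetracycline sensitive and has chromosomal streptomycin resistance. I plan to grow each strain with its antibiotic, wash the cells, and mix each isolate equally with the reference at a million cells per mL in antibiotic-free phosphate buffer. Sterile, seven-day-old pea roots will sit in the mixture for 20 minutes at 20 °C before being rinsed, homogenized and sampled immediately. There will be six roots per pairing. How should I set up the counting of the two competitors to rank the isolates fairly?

The natural method is to plate each homogenate separately on tetracycline for the isolate and streptomycin for the reference. I want to check whether anything could make those colonies misrepresent the attached cells.

Plasmid loss would hide isolate cells, but pJP2 carries stabilization functions, the cultures are grown under selection, and 20 minutes in buffer allows essentially no division. That also leaves no time for differences in growth rate to matter. Transfer to the reference is implausible at an appreciable frequency in so brief and dilute an exposure, and spontaneous resistance should be far too rare to affect the counts.

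Could tetracycline kill cells before their resistance switches on? The resistance is inducible, so that might matter after days on a root without the drug. These cells, however, were growing in tetracycline shortly before plating, and should retain their efflux pumps. Washing removes the antibiotics that could otherwise harm the partner, the stated sensitivities make the two selections distinct, and sterile roots contribute no competing flora.

The markers might alter attachment somewhat, but every isolate carries the same kind of plasmid and faces the same reference, so a handicap in that reference would shift all scores without reordering them.

What about the polysaccharides themselves? Mucoid isolates may give different numbers of colonies per unit of optical density, so a nominally equal mixture need not be equal. Counting the actual inoculum on the same selective plates corrects for that and for consistent differences in plating efficiency. Clumps formed on the root could still cause undercounting, which calls for thorough, uniform homogenization.

I would use the ordinary paired selective plating. Spread serial dilutions of each inoculum and each root homogenate on both media, and count before mucoid colonies merge. For each root, divide the recovered isolate-to-reference ratio by the inoculum ratio, then rank isolates by the mean logarithm across the six roots. I am fairly confident this will identify the strongest and weakest competitors, although neighbors in the middle of the ranking may be indistinguishable.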